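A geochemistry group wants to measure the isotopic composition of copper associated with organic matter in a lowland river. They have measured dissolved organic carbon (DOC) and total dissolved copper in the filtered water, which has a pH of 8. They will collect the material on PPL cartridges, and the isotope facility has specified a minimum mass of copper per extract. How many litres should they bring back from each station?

The volume depends on the loading pH. Passing a volume V through a cartridge that recovers a fraction f of the carbon gives V × DOC × f of carbon. If the extract's metal/carbon ratio is r, it contains this much metal:

M = V × DOC × f × r.

For equal volumes of the same water, V and DOC cancel:

M(pH 2)/M(pH 8) = [f(pH 2)/f(pH 8)] × [r(pH 2)/r(pH 8)].

Leaving the water untreated to protect complexes considers only r. But most ligands are charged at pH 8 and escape with their metals. Protonating them raises f about fourfold, while dissociation roughly halves r for copper. The gain is therefore 4 × 0.5 = 2. Cobalt, whose r hardly moves, gains fourfold, and chromium gains tens of times.

So adjust the filtrate to pH 2 with trace-metal-grade HCl, and collect:

V = required copper/(dissolved copper concentration × copper recovery).

Budget for recovery as low as 0.05, and confirm it with pilot extractions, since these factors are approximate. Copper's gain vanishes by mid-estuarine salinity. Acid may also redistribute metals, so the isotope result describes copper extractable at pH 2.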